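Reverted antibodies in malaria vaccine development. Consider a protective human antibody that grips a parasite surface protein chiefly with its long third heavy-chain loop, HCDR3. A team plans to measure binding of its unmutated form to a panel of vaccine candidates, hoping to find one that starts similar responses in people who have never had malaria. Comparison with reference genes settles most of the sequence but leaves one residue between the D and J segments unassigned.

Fill the position with the residue most common in matching junctions from unexposed people. Search several donors' deep repertoires for similarly long loops sharing the reverted D-to-J stretch and its spacing, allowing anything at that position. Count each clonotype once per donor and take the leader, checking that it survives omitting any donor.

Tracing the antibody's ancestry recovers just one person's recombination. Recipients generate their own, often enough differently that a residue found in neither the mature antibody nor the D gene can lead. Accept it even if binding weakens. Improved priming remains unproven, so also test promising candidates against diverse natural junctions.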